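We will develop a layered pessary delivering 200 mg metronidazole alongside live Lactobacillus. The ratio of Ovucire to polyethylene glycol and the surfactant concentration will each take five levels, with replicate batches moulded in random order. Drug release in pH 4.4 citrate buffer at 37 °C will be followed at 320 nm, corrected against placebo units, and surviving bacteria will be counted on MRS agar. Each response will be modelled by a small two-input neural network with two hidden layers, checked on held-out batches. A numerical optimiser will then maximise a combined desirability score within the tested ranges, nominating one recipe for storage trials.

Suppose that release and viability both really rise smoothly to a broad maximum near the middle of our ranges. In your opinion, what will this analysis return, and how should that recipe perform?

I first wonder about the neural network, since such models grew up on large datasets and rely on examples covering the input space densely enough to constrain them. Here I have at most 25 distinct recipes. However, there are only two inputs, the true surface is smooth, and the peak is surrounded by measurements. To mislead the optimiser, a fitting artefact would have to exceed the real fall from centre to edge. A small network fitted to replicated batches and checked on held-out ones is unlikely to do that. Lesser ripples would only move the nomination around the plateau, at little cost.

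Next I consider the absorbance assay, which assumes a clear solution and a stable chromophore. Melted Ovucire and surfactant can produce haze, but 200 mg of metronidazole absorbs so strongly at 320 nm that samples will normally need substantial dilution, and the placebos correct much of the remaining background. At pH 4.4 the drug is almost entirely uncharged, and its solubility of roughly 10 mg/mL is ample for ordinary dissolution volumes.

Plate counting assumes dispersed cells that are free to grow. Could fat trap them, or the drug suppress them? Ordinary warm dispersion should free cells from a base designed to melt at body temperature. Lactobacilli also tolerate metronidazole well, and serial dilution takes it far below inhibitory levels. I see neither effect creating a false peak.

I therefore expect the analysis to return a recipe near the middle of both ranges, compromising between the two maxima if they differ slightly. Its exact coordinates may shift on refitting, but fresh batches should give release and viability close to the best available, perhaps marginally below prediction because the optimiser favours upward errors. It is a sound candidate for the storage trials, which will establish whether that performance lasts.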